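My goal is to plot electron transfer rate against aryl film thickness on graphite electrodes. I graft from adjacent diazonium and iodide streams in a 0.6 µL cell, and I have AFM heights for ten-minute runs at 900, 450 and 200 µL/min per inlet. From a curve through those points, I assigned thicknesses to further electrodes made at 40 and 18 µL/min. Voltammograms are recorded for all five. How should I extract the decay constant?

A fit made now could put one of your thinnest films at the thick end of the axis and distort the decay constant. Growth peaks at intermediate flow, probably because iodine accumulates in slow streams and removes aryl radicals. At 18 µL/min per inlet, residence time (volume divided by total flow) is one second. That electrode may carry just a monolayer, a half or a third of its assigned thickness.

First measure every film by AFM, scratching to graphite within the area probed electrochemically. Raman D/G cannot substitute for these heights.

Next, rebuild the series at a single flow. Compare ten-minute runs at 45, 90 and 180 µL/min per inlet, centered on 0.2 seconds, because the optimum is not firmly established. Take the flow giving the thickest film and vary the duration from one minute to two hours, always sampling the same channel position.

Finally, plot the natural logarithm of the rate constant against measured thickness. If it is linear, the negative of the slope is your apparent decay constant. Check for pinholes, which can dominate the current.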